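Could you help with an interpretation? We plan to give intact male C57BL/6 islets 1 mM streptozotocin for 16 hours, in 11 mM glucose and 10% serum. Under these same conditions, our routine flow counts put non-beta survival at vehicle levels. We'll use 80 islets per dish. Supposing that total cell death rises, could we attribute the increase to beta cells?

You would be assigning a pooled signal to a drug's intended target. That goes wrong when an exposure is harsh enough to kill bystanders, whose deaths then inflate the specific effect. Here the bystanders would be non-beta cells, but your counts show that they survive this very treatment.

So yes, you can. Streptozotocin's window is narrow: over 16 hours, about 1 mM selectively depletes beta cells, whereas 1.5 mM kills nearly the whole islet. Selectivity therefore has to be measured at the working dose, and yours is. Dissolve the drug fresh, treat as planned, and report the excess over vehicle as beta-cell death.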